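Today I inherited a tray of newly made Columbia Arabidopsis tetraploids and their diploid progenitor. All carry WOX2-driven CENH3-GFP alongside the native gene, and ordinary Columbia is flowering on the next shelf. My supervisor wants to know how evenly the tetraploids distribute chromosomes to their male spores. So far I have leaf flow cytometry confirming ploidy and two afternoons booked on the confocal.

My first thought is to use tetrads, since all four meiotic products sit together. But the WOX2 reporter is not visible that early. What I would probably see is the single green autofluorescent dot found in meiocytes, tetrad spores and young microspores, including wild-type ones. It looks like a centromere and only disappears at the mid-uninucleate stage.

Mature pollen will not help either, because the vegetative signal is diffuse and the sperm nuclei are condensed. I need the late uninucleate interval, when the reporter has appeared and there is still one open nucleus. Finding it deserves the whole first afternoon.

First, I will confirm the genotype records. WOX2 is the validated promoter, and native CENH3 must be present because the C-terminal fusion cannot do its job alone.

Second, I will work through buds of increasing age from the diploid reporter and ordinary Columbia without touching the settings. I want the stage at which ordinary Columbia has lost its dot and the reporter shows crisp nuclear dots. Other groups have had uneven results, so I must see this myself.

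Third, I will pick large, vacuolate, single-nucleus spores from the tetraploids, skipping any with doublets from the first pollen mitosis.

Fourth, I will count through complete nuclear z-stacks, aiming for three replicates of at least 100 spores per genotype. Unusually big or bright dots get flagged as probable mergers.

Fifth, I will plot the entire distribution beside the diploid's. I expect peaks at ten and five, respectively.

I must resist calling every nine a lost chromosome. Overlapping centromeres lower counts even in normal diploids, so the tetraploid's lower tail will mix undercounting with real aneuploidy. Elevens are more persuasive. Before reporting losses, I will prepare meiosis II spreads and examine tetrads for micronuclei.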